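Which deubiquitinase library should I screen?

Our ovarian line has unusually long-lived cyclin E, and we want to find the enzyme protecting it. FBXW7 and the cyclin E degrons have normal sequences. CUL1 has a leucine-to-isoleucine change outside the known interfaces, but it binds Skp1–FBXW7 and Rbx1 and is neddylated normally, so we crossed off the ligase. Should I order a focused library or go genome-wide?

Hold the order, because either screen assumes a working ligase. Your checks establish assembly. A subtle cullin change can pass them all and still impair degradation, apparently by weakening substrate capture. You might be hunting a protector that doesn't exist.

Knock down CUL1 and FBXW7 separately, and inhibit the degron kinase GSK3, in your line and several CUL1 wild-type lines. Verify each treatment and watch for cell-cycle shifts. Cyclin E rising only in the controls suggests that your pathway is already inactive.

Also compare vector, wild-type CUL1 and variant at matched expression, using a nonsaturating dose at which wild type lowers cyclin E. In parallel dishes, level the substrate with a short proteasome block, pull down FBXW7 and quantify cyclin E per FBXW7. Unequal inputs can conceal poor binding.

If degradation and binding are both weak, try correcting the allele before screening. If binding is normal but degradation fails, examine ubiquitin transfer. If everything works, the focused library is a sensible start. Such defects are thinly documented, but checking costs much less than a screen.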